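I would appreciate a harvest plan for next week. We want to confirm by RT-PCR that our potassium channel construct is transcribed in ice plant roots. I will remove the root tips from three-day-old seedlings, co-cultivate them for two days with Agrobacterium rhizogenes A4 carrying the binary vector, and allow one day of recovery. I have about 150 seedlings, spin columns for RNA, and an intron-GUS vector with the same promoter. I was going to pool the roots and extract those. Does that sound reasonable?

Yes, go ahead with the roots. They are a poor sample when these seedlings are infected with A. tumefaciens EHA105, which expresses mainly in cotyledons and leaves roots unstained despite the wound there. You are using A. rhizogenes A4, which gives early expression in the roots of most seedlings this age, so that concern does not apply.

1. Infect as planned. Include a small batch with your intron-GUS vector in A4, and keep some seedlings uninfected as a negative control.

2. Weigh a few spare blotted roots. Calculate seedlings per pool as target tissue mass divided by mass per root, and stay below the column's capacity. Do this early, since young roots weigh little and you may need to sow more.

3. Keep your harvest at one day after co-cultivation. Expression is transient, and you should expect most seedlings to have lost it within a week.

4. Rinse the seedlings well, cut off the roots, blot them and freeze them at once in liquid nitrogen.

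5. Stain the reporter batch on the same day. The evidence for A4 is limited and relies on a reporter without an intron, so your version, which bacteria cannot splice, is a useful confirmation that the plant cells are responsible.

6. Extract the RNA, treat it with DNase and make cDNA, setting aside a no-RT reaction for each pool.

7. Amplify the channel transcript and a plant reference transcript. Run the no-RT reactions, the uninfected sample and a plasmid control alongside.

A band of the expected size in infected root cDNA, with clean negative controls, supports transcription in roots. If only the reference amplifies from the cDNA, consult the stained batch. Unstained roots suggest a delivery or promoter problem, whereas blue roots direct you to the channel construct or its assay.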